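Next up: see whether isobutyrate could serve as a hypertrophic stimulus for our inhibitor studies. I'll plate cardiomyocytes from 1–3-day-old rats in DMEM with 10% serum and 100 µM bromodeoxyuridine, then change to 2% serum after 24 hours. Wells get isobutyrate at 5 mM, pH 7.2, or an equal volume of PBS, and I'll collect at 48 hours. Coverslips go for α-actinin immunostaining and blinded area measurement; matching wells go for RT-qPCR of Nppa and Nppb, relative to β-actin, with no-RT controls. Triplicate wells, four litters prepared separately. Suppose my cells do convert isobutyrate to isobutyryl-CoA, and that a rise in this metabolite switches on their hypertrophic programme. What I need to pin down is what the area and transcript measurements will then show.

Given that the cells make isobutyryl-CoA and that its rise activates hypertrophy, the remaining question is whether something else about the treatment would hide or distort that response.

Toxicity is the first candidate. Injured myocytes can shrink or detach, and stress can induce Nppa and Nppb without growth. However, the pH is controlled, and 5 mM of the salt adds only about 10 mOsm/L, roughly 3% of the medium's osmolality. Short-chain fatty acids at this level are generally tolerated by heart cells, and glucose and 2% serum remain available. Reversing the result would require substantial injury, which is unlikely and would be evident as sparse, rounded cells with disrupted α-actinin striations on the planned coverslips.

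A second possibility is histone deacetylase inhibition, since millimolar n-butyrate inhibits these enzymes and such inhibitors can suppress cardiomyocyte hypertrophy. The branched isomer is a much weaker inhibitor, so butyrate's behaviour should not be transferred to it. Some effect on acetylation is possible, but it is unlikely to cancel an activated growth programme.

Finally, β-actin can rise during hypertrophy, which would shrink the normalised transcript changes. It would have to rise as much as Nppa and Nppb to erase them, whereas these genes are usually considerably more responsive. Any understatement should be modest, and the area measurement is independent of it.

Under the stated assumption, isobutyrate-treated cells should have a larger α-actinin-positive area and higher Nppa and Nppb relative to β-actin than PBS controls at 48 hours. As a rough guide from typical hypertrophic responses, area might rise by tens of percent and the transcripts by twofold to severalfold, although the premise does not fix the magnitude. Together, those changes would support using isobutyrate as the stimulus for the inhibitor studies.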